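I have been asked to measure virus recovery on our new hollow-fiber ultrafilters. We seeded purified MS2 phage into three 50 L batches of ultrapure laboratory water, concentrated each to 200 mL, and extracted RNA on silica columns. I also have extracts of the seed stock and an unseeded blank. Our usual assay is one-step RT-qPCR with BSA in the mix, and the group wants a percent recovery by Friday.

Does a concentrate this large need a different reaction mix? With environmental water it might. Ultrafiltration collects humic substances along with the virus, and enough can pass through column cleanup to delay an RNA assay badly. BSA may barely help there, and I would also add T4 gene 32 protein at 25 ng/µL. Labs report mixed results with it, so I would check the benefit on spiked extracts.

But these batches were ultrapure water and purified phage. There was no humic material to concentrate, so I have no reason to reformulate.

I will use our usual mix for samples and standards, in triplicate, with no-template controls. The routine inhibition control stays on the plate: MS2 RNA spiked into the blank extract should come up within about two cycles of the same spike in water. Then I will scale copies per reaction to the whole concentrate, divide by the copies seeded, and multiply by 100. If the controls pass, I can report any shortfall as loss during processing.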